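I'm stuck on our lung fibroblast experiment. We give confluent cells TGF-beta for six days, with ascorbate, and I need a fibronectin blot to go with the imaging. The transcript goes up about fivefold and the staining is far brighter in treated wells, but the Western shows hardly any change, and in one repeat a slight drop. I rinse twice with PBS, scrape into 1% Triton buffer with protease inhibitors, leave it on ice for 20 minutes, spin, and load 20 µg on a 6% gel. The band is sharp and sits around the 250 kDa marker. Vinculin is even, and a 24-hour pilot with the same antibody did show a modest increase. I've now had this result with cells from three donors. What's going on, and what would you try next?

You're most likely discarding the extra fibronectin in the pellet. Over six days, TGF-beta drives its assembly into Triton-insoluble fibrils, so your staining sees matrix while your blot sees the soluble pool. At 24 hours, less had been assembled.

Scrape parallel wells directly into hot 2 to 4% SDS in Tris, shear the DNA and measure protein by BCA. Add 100 mM DTT, heat at 95°C for five minutes and load about 5 µg. Normalise to vinculin or cell number, since matrix adds to total protein.

To confirm, boil a Triton pellet in reducing SDS buffer and run it beside an equivalent share of supernatant. Stubborn pellets may need 8 M urea, without heating. If the increase still looks small, blot conditioned medium alongside unused medium, since serum contains fibronectin.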